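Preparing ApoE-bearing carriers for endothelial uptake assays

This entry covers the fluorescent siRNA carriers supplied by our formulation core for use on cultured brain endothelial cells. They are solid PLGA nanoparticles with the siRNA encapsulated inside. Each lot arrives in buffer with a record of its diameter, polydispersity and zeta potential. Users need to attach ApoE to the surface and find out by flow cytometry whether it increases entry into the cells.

1. Confirm the carrier type. Polysorbate 80 can abolish uptake of electrostatic siRNA polyplexes even when size, charge and ApoE binding look good, so those receive ApoE directly. These carriers are solid PLGA, so the established precoat is appropriate.
2. Incubate the particles with polysorbate 80 as usual, because it helps anchor ApoE.
3. Add ApoE, let it adsorb, and wash, so that free protein does not compete for receptors.
4. Measure uptake beside uncoated and polysorbate-only particles, which shows what the protein contributes.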